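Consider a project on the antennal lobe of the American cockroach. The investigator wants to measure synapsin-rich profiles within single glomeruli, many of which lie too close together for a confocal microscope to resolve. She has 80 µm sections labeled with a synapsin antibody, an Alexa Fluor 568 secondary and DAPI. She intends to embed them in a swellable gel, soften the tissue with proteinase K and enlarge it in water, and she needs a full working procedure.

The procedure should include two rounds of immunostaining, with the second placed between digestion and expansion. A single round often gives faint images, since processing removes fluorescence and expansion by a linear factor E dilutes the remainder by E³. Although the protease cleaves epitopes, enough binding sites can persist for fresh antibodies to improve the signal substantially. Allow at least four additional days.

1. Reserve one stained, unexpanded section from each brain.
2. Anchor the others overnight in 0.1 mg/ml Acryloyl-X, and polymerize the gel for 2–2.5 hours at 37 °C.
3. Digest overnight at room temperature in 8 U/ml proteinase K.
4. Wash thoroughly in PBS, since leftover enzyme would attack the new antibodies.
5. Repeat the primary incubation exactly as first performed. For synapsin, use 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
6. Wash, then incubate in secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C.
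7. Wash, then expand with six water changes of 15 minutes each. Postponing the second staining until after expansion offers no clear advantage.
8. Measure ten nuclei of one cell type in each gel and ten in its reserved section. E is the expanded mean diameter divided by the unexpanded mean. Divide all measured lengths by this value.
9. Inspect labeling through the depth of the gel. To assess distortion, align before and after images of one nucleus with a similarity transform, then map the residual with a B-spline transform.

The benefit has been described only qualitatively and may not hold for every epitope or for harsher digestion. With an untested antibody, prepare once-stained, fully restained, secondary-only restained and no-primary gels from one brain. Compare background-subtracted mean intensities, multiplied by E³, at matched settings and depths. Omit the second round if it contributes only background or one round already suffices.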